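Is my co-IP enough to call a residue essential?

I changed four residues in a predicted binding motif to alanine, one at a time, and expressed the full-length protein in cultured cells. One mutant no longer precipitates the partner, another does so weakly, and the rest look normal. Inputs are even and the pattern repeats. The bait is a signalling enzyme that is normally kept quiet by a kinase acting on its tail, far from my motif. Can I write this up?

Not yet, because that tail offers a second explanation. An alanine can increase inhibitory phosphorylation hundreds of residues away, so the enzyme shuts down and loses its partner even though the binding surface is intact. Even inputs cannot reveal this. How often it happens is unknown, but you can test it directly.

Locate the inhibitory residue in your isoform and change it to alanine, both in wild type and in each motif mutant. With the originals, n candidates require 2n + 2 constructs, so you need ten. Run them together and probe the precipitates for bait, partner and the phosphorylated site. The tail mutant should give no signal with the site-specific antibody.

Express both readouts per unit of precipitated bait. Your original mutants are compared with wild type, whereas the doubles are compared with the tail mutant, which may bind better to begin with.

More phosphorylation in the single, with restored binding in the double, points to regulation and rules out "essential". Incomplete recovery could mean both regulation and contact. If binding stays absent, check folding before claiming a contact.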